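A pull-down is meant to reveal whether two proteins bind, by using one to fish the other out of broken cells. During hours of cold incubation, however, a shortened bait can degrade, possibly through the cell's disposal machine, the proteasome. Its poor catch then suggests, wrongly, that the deleted piece was needed for binding.

Heart researchers meet a related surprise when they soak phosphate-free troponin, a regulatory protein, into muscle overnight. By morning it can carry more phosphate than expected, probably because the tissue's enzymes go on working. In each case, molecules change during a step regarded as mere preparation.

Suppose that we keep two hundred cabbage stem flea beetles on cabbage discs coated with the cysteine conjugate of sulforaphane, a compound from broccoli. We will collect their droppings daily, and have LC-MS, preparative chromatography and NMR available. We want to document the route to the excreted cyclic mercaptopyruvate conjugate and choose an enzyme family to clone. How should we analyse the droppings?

Here too, bench work separates the biological event from its measurement, and anything unstable has time to turn into its successor. The droppings contain a 4-amino analogue which, like the bait, dwindles during preparation. It becomes the mercaptopyruvate conjugate, which, like phosphorylated troponin, ends up overrepresented. Since this change is spontaneous, an enzyme inhibitor offers no rescue.

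The purified product lacks cysteine's nitrogen, and so seems to implicate aminotransferases, which remove it. But that nitrogen can leave in the laboratory, so isolation cannot establish transamination.

Begin with negative-mode LC-MS of fresh crude extract, alongside extract from beetles on a precursor-free diet. Look for the amino form at m/z 295.025, eluting before the product at 296.009. Next, feed conjugate made with [¹³C₃,¹⁵N]cysteine. The two should gain four and three daltons respectively, both landing at 299, so distinguish them by retention time. If the amino form keeps the labelled nitrogen, put enzymes that oxidise amino groups first, and test whether tissue extracts need oxygen or a keto acid before cloning.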